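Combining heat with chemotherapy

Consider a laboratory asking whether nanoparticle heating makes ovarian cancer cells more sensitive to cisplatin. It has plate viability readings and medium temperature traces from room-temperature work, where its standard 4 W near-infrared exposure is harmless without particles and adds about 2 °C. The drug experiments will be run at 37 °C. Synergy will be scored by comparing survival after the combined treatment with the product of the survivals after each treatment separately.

A synergy score can be attributed to particle heating only if the light itself is harmless. At 37 °C, the investigator should assume that 4 W no longer is. A warm start can lower the tolerated power some three- to fivefold, and any interaction between laser injury and the drug would then be wrongly credited to the particles.

Adding the bench rise to 37 °C gives false reassurance. The resulting thermal dose describes the medium near the probe, whereas cells in the beam may be hotter and have only a few degrees to spare.

The work therefore begins with a particle-free power series under the final warm conditions, such as 0, 0.4, 0.8, 1.2, 1.6 and 2 W. Survival is the blank-corrected metabolic signal at 24 hours divided by that of equally warmed dark controls, supported by counts and a death stain. The working power lies below the first decline and preserves 90% survival across three experiments. Because the size of the shift is poorly documented, each line needs its own series. Synergy is then measured at that power, with a drug-plus-laser control lacking particles.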